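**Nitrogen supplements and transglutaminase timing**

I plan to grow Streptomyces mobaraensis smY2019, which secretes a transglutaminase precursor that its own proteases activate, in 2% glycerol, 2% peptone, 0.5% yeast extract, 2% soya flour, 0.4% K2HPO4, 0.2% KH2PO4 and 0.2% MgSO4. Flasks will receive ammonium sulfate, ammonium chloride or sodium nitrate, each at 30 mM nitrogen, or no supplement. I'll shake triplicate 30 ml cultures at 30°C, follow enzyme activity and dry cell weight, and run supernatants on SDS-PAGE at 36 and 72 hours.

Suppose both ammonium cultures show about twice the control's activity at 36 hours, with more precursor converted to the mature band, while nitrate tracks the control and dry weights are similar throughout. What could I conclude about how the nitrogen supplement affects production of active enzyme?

Let's start with what else goes in with the ammonium, because salt could itself affect the activating proteases. At 30 mM nitrogen, ammonium chloride and sodium nitrate each add 30 mM ionic strength, and ammonium sulfate adds 45 mM. The medium's salts already supply roughly 120–150 mM, including plenty of sulfate. If ionic strength doubled activity, nitrate should match ammonium chloride, yet it tracks the control. To blame the anions, we would need chloride and sulfate to give the same boost independently. Their shared ammonium is much the simpler explanation.

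Next we should consider pH, since ammonium assimilation releases acid. We have roughly 38 mM phosphate plus peptone to buffer it, and abundant organic nitrogen should limit net ammonium consumption. A modest shift is possible and easily checked at harvest, but it would be one route by which the supplement works.

Now we put the readouts together. Similar dry weights argue against extra growth, while the shift from precursor to mature band independently supports the activity assay and points to processing.

We can conclude that ammonium supplementation brings forward precursor activation, giving about twice the active enzyme at 36 hours without more biomass, whereas equal nitrogen as nitrate does not. That leaves open whether the proteases become more abundant, more active or less inhibited. The 72-hour samples will tell us whether the control catches up, meaning earlier production, or whether ammonium also improves the yield at harvest.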